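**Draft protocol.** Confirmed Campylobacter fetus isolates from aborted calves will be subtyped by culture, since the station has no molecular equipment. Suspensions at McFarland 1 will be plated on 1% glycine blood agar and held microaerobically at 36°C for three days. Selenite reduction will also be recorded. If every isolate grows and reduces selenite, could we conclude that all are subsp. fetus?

**Comments.** The alternative identification is eliminated here by a single pass-or-fail criterion. Criteria modelled on classic specimens tend to misfile a whole class of less classic ones. In drug screening, keeping only receptor models that hold a molecule in its known pose can discard the best model, whose odd pocket possibly fits other compounds better.

The class at risk here is venerealis biovar intermedius, which reduces selenite just as fetus does. Your uniform result could conceal venereal infection in the herd. Because venerealis can tolerate up to 1.1% glycine, it would support only "C. fetus, subspecies undetermined; venerealis not excluded". Evidence for the higher cutoff is limited, so amend as follows.

1. Pour duplicate plates at 0, 1.0, 1.1, 1.2, 1.3 and 1.5% glycine, counting blood in the final volume.
2. Check that genetically typed fetus, venerealis and intermedius all grow without glycine, and only fetus above 1.1%.
3. Add an H2S test in cysteine medium.
4. Call isolates positive for H2S and selenite presumptive fetus only if they grow above 1.1%. Otherwise, refer them for genetic confirmation as presumptive intermedius.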